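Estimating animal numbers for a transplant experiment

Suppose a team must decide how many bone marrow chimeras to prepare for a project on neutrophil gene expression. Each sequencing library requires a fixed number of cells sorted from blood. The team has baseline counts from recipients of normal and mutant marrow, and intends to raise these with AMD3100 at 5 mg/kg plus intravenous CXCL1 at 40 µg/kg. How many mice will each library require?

A neutrophil count after these two agents depends on a schedule that the mouse can survive. Doses that are tolerated separately can be rapidly fatal when injected at once, even in wild-type controls. Simply multiplying baseline counts by an expected rise overlooks the possibility of losing the cohort before collection.

Begin by fixing the order: administer AMD3100, allow 20 minutes, and then deliver CXCL1 intravenously. This sequence has been tolerated. Do not combine the solutions or inject them in immediate succession.

Next, pilot it in a few chimeras by the planned routes. Support for the hazard is sparse, comes mainly from irradiated, reconstituted mice, and is inconsistent across laboratories, so local confirmation is needed. Set humane endpoints beforehand and observe without interruption after the second injection. If animals become distressed, halt and review dose, route and interval.

Include single-agent and control animals, with vehicle injections at matching times, and designate the CXCL1 injection slot as time zero. Draw small samples before treatment and hourly for three hours to choose a collection time. Calculate fold mobilization as the absolute count divided by the animal's own baseline, and retain both numbers.

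For normal marrow, provisionally allow about eightfold for one agent and 10- to 14-fold for the staggered pair. The effects are roughly additive, so adding the second agent no more than about doubles the yield. Start with twofold extra dilution for combination samples, and verify that those mice remain well and exceed both single-agent groups. Estimate mutants separately, since excessive retention can produce a roughly 40-fold rise from very few cells.

Finally, calculate cells per mouse as peak neutrophils per microliter × microliters collected × fraction recovered after sorting. Divide the cells needed per library by this figure and round up.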